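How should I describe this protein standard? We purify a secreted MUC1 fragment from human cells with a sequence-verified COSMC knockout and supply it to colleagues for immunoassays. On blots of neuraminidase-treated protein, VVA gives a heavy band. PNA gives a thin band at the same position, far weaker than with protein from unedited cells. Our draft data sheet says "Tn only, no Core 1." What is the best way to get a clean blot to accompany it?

Most people would block harder or shorten the exposure, but that could conceal a real ingredient of your standard. Human cells lacking COSMC can apparently still make a little Core 1, because the supposed pseudogene COSMC2 gives C1GALT1 weak chaperone support.

The decisive control is the same fragment produced in a C1GALT1 knockout of your host line. Treat all three preparations with neuraminidase, load equal amounts, and use a longer matched exposure without saturating the bands. Include no-lectin and sugar-competition strips, remembering that competition proves only carbohydrate dependence. Taking the synthase-knockout band as background, calculate (your standard − background) / (wild-type protein − background).

A reproducible excess probably represents Core 1. Check the producer culture for stray PNA-bright cells too. The ratio is not a glycan percentage, which would require mass spectrometry. The COSMC2 explanation has only limited lectin evidence behind it, and you can test it by deleting that gene as well.

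For now, write "Tn-rich, Core 1 strongly reduced." If your colleagues need its absence, switch to the C1GALT1 knockout and verify the product.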